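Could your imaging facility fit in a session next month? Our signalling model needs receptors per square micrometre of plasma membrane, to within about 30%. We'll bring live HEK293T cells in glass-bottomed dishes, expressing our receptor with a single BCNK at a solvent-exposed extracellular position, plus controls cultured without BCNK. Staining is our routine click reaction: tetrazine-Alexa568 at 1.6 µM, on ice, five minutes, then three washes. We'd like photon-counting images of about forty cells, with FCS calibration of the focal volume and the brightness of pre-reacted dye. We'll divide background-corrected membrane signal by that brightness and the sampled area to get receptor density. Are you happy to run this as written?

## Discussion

The model needs receptors per area, whereas the microscope records photons from attached dye. FCS with pre-reacted dye connects photons to dye molecules and accounts for the change in brightness when the tetrazine reacts. Cells cultured without BCNK estimate nonspecific staining, and ice limits internalisation. Membrane folds and the dye's local environment add some error, although imaging smooth membrane regions should help contain it.

That leaves the step from dye molecules to receptors, which assumes that nearly every surface receptor gets labelled. At 1.6 µM for 300 seconds, reaching even 70% requires a rate constant of about 2,500 per molar per second, and 95% requires about 6,000. BCN reactions with tetrazines can be that fast, but rates vary widely with the tetrazine and the site, and cooling slows them. A rate constant of 1,000 would label only about 40%.

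Speed is also only part of the problem. BCNK spends hours in the cell before staining, and strained alkynes can be lost to side reactions, including thiol addition. An affected receptor could reach the surface normally yet never accept dye, however exposed the position. Longer staining would then give a convincing plateau that still undercounts.

Nothing planned would reveal either shortfall. The controls would be dark, the membranes bright and the calibration sound, while all forty cells shared the same downward bias. Routine success with this stain establishes only that enough receptors react to be seen.

The session therefore should not run as written. The size of the undercount is uncertain, but there is a substantial risk that it exceeds 30%. Keep the booking and add one measurement of the labelled fraction under these exact conditions, using the same BCNK receptor with an extracellular tag detected by a saturating, impermeant probe of known stoichiometry in a second colour. Compare the calibrated surface counts, then divide the click-derived densities by that fraction.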